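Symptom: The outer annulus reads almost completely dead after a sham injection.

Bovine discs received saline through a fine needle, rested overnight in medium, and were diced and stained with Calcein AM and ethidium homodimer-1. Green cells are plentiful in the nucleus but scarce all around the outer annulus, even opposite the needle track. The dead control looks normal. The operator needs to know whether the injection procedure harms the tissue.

Likely cause: Living annulus cells may be going uncounted. Calcein AM appears to enter this dense matrix poorly, even after dicing, whereas ethidium still stains dead cells. A normal dead control says nothing about this failure.

Check: Stain all three regions of a freshly dissected, uninjected disc. Each should exceed roughly 85%, calculated as 100 × green/(green + red). A low reading in fresh outer annulus points to the assay.

Fix: Repeat with 3–5 mm pieces, pretreating samples and both controls for 1 hour at 37°C with 1 mg/mL Collagenase P in serum-free, high-glucose DMEM. Expect healthy outer annulus to rise from a few percent to about 90%. Do not rely on longer staining, although that option has barely been tested. Confirm that digestion does not lower red counts in killed tissue.

Alternative: To map the needle track continuously, shake an undigested disc quarter, without endplate, in 0.5 mg/mL MTT for 3 hours at 37°C. Cut 10 µm cryosections, fix, counterstain with DAPI and score cells without formazan as dead.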